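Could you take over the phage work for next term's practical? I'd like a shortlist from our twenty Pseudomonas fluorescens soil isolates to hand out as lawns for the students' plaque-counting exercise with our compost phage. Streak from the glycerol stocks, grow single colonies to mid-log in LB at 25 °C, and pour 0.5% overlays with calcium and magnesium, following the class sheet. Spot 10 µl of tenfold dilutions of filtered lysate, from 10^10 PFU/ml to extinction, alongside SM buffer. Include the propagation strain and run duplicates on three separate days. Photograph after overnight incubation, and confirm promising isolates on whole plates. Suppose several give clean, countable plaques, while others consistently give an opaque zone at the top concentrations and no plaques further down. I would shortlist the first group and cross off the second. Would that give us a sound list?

The opaque zones are the part worth thinking through. A 10 µl spot of the undiluted lysate delivers about 10^8 phage onto a small patch of young lawn, so each cell there may be hit many times. Cells can die from that assault, from an abortive infection, or from bacteriocins carried over in the lysate, without releasing useful progeny. Further down the series, an infected cell must produce enough phage to infect its neighbours repeatedly before a plaque appears. A hazy zone that vanishes on dilution suggests this spread is failing or staying invisible.

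Could you be discarding real hosts? Possibly, because lysogeny, restriction or poor adsorption could obscure some productive infection. That would matter if you were describing host range. Your students, however, need visible plaques in proportion to dilution, and these isolates would fail them whichever mechanism is responsible. Diluting to extinction also means you are unlikely to skip over a countable range.

I also considered whether the cells are in a misleading condition when they meet the phage. Mid-log growth at 25 °C suits P. fluorescens, and calcium and magnesium support adsorption. Brief exposure to molten agar could stress them, but you are following the class sheet, so the screen selects isolates that tolerate the handling they will actually receive. Likewise, plaques that need longer than overnight would be of little use on that schedule. The propagation strain shows that the lysate is active, while the SM spot would expose a buffer effect.

Finally, a spot can flatter an isolate whose plaques prove tiny or awkward across a full lawn, but your whole-plate confirmation covers that. An isolate that plates less efficiently than the propagation strain is still usable, since the same plates show which dilution gives countable numbers.

I would go ahead as planned, shortlisting the first group and crossing off the second. I am confident that the risk of handing out an unsuitable lawn is low under these conditions.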